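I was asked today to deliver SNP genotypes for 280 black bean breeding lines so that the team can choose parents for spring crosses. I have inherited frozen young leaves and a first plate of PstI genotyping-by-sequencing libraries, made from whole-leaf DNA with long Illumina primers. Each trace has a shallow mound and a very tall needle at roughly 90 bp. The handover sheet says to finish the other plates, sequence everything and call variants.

My genotype calls will depend on good coverage of real PstI fragments, so I need to understand that needle first. I am tempted to call it primer dimer, since it is too short for a library molecule. But a product primed directly on plant DNA needs no adapters. With total bean DNA and this design, a mitochondrial amplicon is the best guess. I would expect adapter dimer nearer 125 to 130 bp. Simply cutting the needle away would leave me with a library that had already lost out during PCR.

The extraction and the annealing temperature are the main changes in my plan.

1. I will take total, nuclear, chloroplast, mitochondrial and lambda DNA, along with water, through the existing protocol. If only total and mitochondrial DNA give the needle, I will attribute it to mitochondria. If water or lambda does, I will investigate reagents. Chloroplasts get their own tube because abundance proves nothing.

2. I will grind frozen leaf and resuspend it in 100 mM Tris-HCl at pH 8 with 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. The detergent opens the organelles. After spinning at 200 g for 10 minutes, I will discard their DNA with the supernatant and extract the nuclei.

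3. Having checked that our primers can anneal at 72°C, I will use that temperature to destabilize partial matches. I will start with 95°C for 2 minutes, cycle about 24 times between 95°C for 20 seconds and 72°C for 20 seconds, and end at 72°C for 5 minutes. I want enough cycles for yield without a drift toward small fragments.

4. I will read the traces before size selection hides the evidence. The needle should dwindle while the mound survives.

5. I will pool, gel-select about 200 to 500 bp, sequence and call SNPs, remaking the first plate so that all lines are treated alike.

Support for this covers only one species and library design. Mispriming is inferred, the product's structure is unknown, and I cannot say how much each change contributes, so I will use both.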